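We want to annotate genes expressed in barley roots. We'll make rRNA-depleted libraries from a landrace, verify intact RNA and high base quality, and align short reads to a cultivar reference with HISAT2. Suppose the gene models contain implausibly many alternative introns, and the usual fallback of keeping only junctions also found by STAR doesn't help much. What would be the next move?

Best answer. Poor input is what people tend to suspect first, but your quality checks cover that.

Consider instead that both programs face the same ambiguous choice. When a reference holds near-duplicates side by side, a slightly divergent sequence may fit best as the start of one and the end of the other. Methods that reward that fit can agree and both be wrong.

Barley has abundant transposons, depletion retains intronic RNA, and your landrace will differ from the reference. I would suspect that some apparent alternative splicing comes from this, although its extent depends on which repeats are transcribed.

Both aligners invent introns between nearby repeats, and motif or replicate requirements won't reliably catch them either. Screen each sample with EASTR before assembly, so that junctions are judged by the likeness of their flanks and the number of genomic copies. Remove only the flagged alignments, because masking every repeat would sacrifice real introns. Then rebuild the models and check that known transcripts survive, particularly in tandem families. In maize and Arabidopsis, unannotated introns drop by only a few percent; your barley libraries may differ, but any large remaining excess will need another explanation.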